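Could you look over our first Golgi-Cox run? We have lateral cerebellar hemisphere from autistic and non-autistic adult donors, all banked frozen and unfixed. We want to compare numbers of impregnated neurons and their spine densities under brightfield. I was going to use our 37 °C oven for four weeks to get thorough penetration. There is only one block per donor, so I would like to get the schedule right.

Change the temperature before you use any of those blocks. In this material, 37 °C barely stains spines, and even a month at room temperature shows only around a quarter of the neurons that appear near 0 °C. You could see several long, dark dendrites and still be missing much of what you came to measure.

Cut the thawed tissue into 3 mm slabs and cover them with potassium dichromate, potassium chromate and mercuric chloride, each at 1%. Take full precautions with this toxic solution. Sit the jars in ice water, away from light, and keep the ice topped up, as a cold room at 4 °C gives fewer cells. Exchange the solution on days 1, 8, 15, 22 and 28, and finish on day 30. Ending at two weeks or so would leave you short of spines and branches.

Your farthest visible dendrites will be about 30% shorter than in the oven. Since your endpoints are cells and spines, accept that trade and run every donor on ice.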